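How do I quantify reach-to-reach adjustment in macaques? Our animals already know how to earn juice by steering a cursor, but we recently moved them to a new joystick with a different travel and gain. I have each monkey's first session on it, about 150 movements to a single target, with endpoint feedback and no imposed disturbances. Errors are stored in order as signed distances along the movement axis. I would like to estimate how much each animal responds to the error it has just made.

Best answer: Estimate the rate only from each monkey's steady-state trials, and locate those by searching backward from the end of the session. Your animals know the game, but they had to learn this joystick. While doing so, they probably missed by a lot and in a consistent direction. Such points have great leverage in a regression and push the rate down, so a full-session value partly tells you how wrong the animal's expectation was. Fitting a state-space model with one constant rate to the entire session does not by itself separate the phases.

For each animal, do the following.

1. Run a robust regression with only an intercept, using bisquare weights, on the ten most recent errors.
2. Save the 95% confidence interval width for that intercept. With n movements, multiply its standard error by 2·t(0.975, n−1).
3. Bring in the preceding movement and repeat, all the way back to the start.
4. Pick the set with the tightest interval. The interval tends to shrink as settled movements come in and to grow once you reach the learning period.
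5. On that set, fit e[t+1] − e[t] = b0 + b1·e[t], again robustly.
6. Give −b1 as the rate, together with its confidence interval and the movements included.

Mark the chosen set on an error plot and make sure it hovers around zero without a trend. The search returns something even if the monkey was still improving at the end, and a tiny set deserves little trust. The evidence for the rule is mostly from simulation, so verify in your animals that a slightly later start changes little.

Do not describe the result as a percentage corrected. It approximates one minus the lag-one autocorrelation, which is one for independent noise, so show it beside shuffled steady-state errors. A literal fraction needs an explicit noise model, which these trials may constrain poorly. If you later add catch trials, regress the next error on perturbation size in those blocks, and do not compare that rate with this one.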